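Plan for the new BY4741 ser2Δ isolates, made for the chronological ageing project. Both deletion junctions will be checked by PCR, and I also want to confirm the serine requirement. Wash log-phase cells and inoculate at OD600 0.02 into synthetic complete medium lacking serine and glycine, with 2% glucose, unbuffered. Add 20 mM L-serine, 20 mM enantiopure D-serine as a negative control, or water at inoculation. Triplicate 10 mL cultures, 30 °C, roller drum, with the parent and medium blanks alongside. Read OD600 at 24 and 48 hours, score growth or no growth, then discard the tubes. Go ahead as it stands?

The test depends on there being no other useful route to serine once Ser2 is gone. Yeast can make glycine from glyoxylate and convert that to serine, but this route is largely repressed on glucose, and a culture stuck at OD600 0.02 will hardly dent 2% sugar. Threonine in the mix could supply a little glycine through Gly1. That might give some creep by 48 hours, but I have left out glycine itself, and the 24-hour reading should separate a trickle from full rescue. Internal stores in washed cells might allow a doubling or two, which still scores as no growth.

D-serine deserves a closer look, because using the mirror image as a negative control treats it as inert. Yeast takes it up, and at 20 mM it could be inhibitory, so an empty tube might reflect toxicity as well as failure to rescue. However, my evidence for the requirement is L-serine against water, and the parent in D-serine will reveal any general inhibition. False rescue is unlikely too, since the material is enantiopure and Dsd1 breaks it down to pyruvate and ammonia instead of converting it to L-serine. Nothing that tube is likely to do changes my call.

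What about the unbuffered medium? It will acidify as the cultures grow, and both acidity and a large serine supplement could influence survival in stationary phase. That would matter if these were the ageing cultures. Here I am only asking whether they become turbid, which BY4741 does readily in ordinary unbuffered synthetic medium, and everything is discarded at 48 hours. No lifespan measurement inherits these conditions.

I expect the parent to grow without serine and correct isolates to grow properly only with L-serine, and I am quite sure the difference will be large enough to score. Together with the two junction PCRs, that confirms what I need about these strains. I'll run it as written.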